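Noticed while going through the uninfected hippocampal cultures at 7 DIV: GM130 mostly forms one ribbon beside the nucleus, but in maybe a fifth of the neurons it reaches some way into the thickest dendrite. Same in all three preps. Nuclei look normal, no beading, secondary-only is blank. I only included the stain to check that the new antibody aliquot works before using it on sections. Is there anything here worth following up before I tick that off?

Nothing here needs following up. Golgi extending from the soma into one dendrite, usually the thickest or longest, is a normal, well-described feature of hippocampal pyramidal neurons. It goes with polarised secretory traffic into the growing dendrite, so seeing it in a fifth of the cells at 7 DIV is unsurprising.

The agreement across three preps, normal nuclei and lack of beading all fit healthy cultures. A ribbon beside the nucleus with a blank secondary-only control is just what a working GM130 antibody should give, so I can tick off the aliquot. I'll save a representative image with the lot, dilution and exposure, which will also be a handy baseline for any infected cultures.

The cultures can't tell me the best conditions for tissue, so I'll try the first few sections at the current dilution and at twice the concentration, overnight at 4 °C with about 0.3% Triton, alongside a secondary-only section. If the signal is weak, citrate antigen retrieval is the first thing to try. I should expect the same extension into the apical dendrites of pyramidal cells there too.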